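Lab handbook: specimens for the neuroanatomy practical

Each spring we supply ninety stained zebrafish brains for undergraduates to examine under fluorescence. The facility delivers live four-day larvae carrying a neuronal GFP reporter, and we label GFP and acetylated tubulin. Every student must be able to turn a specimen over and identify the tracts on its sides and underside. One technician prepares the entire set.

Ventral and lateral tracts show clearly only once the eyes, jaw and gills are gone, and after trichloroacetic acid (TCA) fixation, collagenase loosens these while sparing the brain. This saves a working day of dissection.

1. Fix anesthetized larvae for several hours at room temperature in 2% TCA in PBST, which is phosphate-buffered saline (PBS) plus 1% Triton X-100. Do not substitute paraformaldehyde, because its cross-links probably hinder digestion.
2. Rinse repeatedly in PBST to remove the acid.
3. Rock in collagenase (1 mg/mL in PBS) for 10–20 minutes to weaken connective tissue. Rehearse with spare larvae at room temperature, since the best conditions are unsettled.
4. Wash several times in PBST when bodies start separating, or at 20 minutes, because overdigestion can fragment brains.
5. Swirl gently in a dish of PBST to free the brains, and collect them.
6. Block and immunostain for both markers, since native GFP fluorescence is unreliable after TCA.
7. Mount in PBS in electrical-tape wells, so that sliding the coverslip rolls each brain.

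Use hand-dissected, paraformaldehyde-fixed brains for bright-field exercises and as controls for new antibodies, because TCA blurs unstained anatomy and damages some antigens.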